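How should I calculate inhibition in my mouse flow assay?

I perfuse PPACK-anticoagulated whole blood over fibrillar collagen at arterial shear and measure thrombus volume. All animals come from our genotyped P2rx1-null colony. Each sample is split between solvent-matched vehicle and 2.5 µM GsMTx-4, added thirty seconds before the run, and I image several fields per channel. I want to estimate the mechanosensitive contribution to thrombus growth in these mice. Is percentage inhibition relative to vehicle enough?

Best answer: Yes, that is the right calculation for these animals.

The comparison causes trouble when platelets have working P2X1 channels. GsMTx-4 at 2.5 µM suppresses P2X1 calcium responses in human platelets by roughly 40%, and P2X1 promotes thrombus growth in whole blood. Inhibition relative to vehicle can then exaggerate the role of mechanosensitive channels. The remedy in that situation is to compare 1 µM NF449 plus GsMTx-4 with NF449 alone.

Your mice lack P2rx1, the gene encoding P2X1. The channel is already missing from both halves of every sample, so none of the peptide's effect can come from inhibiting it. Adding NF449 arms would only use up scarce blood. Go ahead as follows.

1. Measure volume with the same threshold rule, time point and field positions in both conditions.

2. Average the fields to obtain one vehicle value (C) and one GsMTx-4 value (G) per mouse. Fields from the same animal are not independent replicates.

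3. Work out 100 × (1 − G/C) for each mouse, and state that the denominator is that animal's vehicle-treated volume.

4. Plot the pairs and give the mean inhibition with a confidence interval. Flow assays vary considerably, so readers should see the individual animals. Any significance test should preserve the pairing.

5. To support shear dependence, test the same dose on collagen-induced aggregation in a stirred suspension. It should be spared. If it is reduced, look into a broader effect on platelet activation before interpreting the flow result.

Describe your answer as the GsMTx-4-sensitive fraction of thrombus volume in P2X1-deficient mice. The percentage need not carry over to wild-type animals, because the calcium entry pathways can overlap and the starting thrombus size may differ. You can mention Piezo1 as the likeliest target, although establishing that would require manipulating Piezo1 genetically.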